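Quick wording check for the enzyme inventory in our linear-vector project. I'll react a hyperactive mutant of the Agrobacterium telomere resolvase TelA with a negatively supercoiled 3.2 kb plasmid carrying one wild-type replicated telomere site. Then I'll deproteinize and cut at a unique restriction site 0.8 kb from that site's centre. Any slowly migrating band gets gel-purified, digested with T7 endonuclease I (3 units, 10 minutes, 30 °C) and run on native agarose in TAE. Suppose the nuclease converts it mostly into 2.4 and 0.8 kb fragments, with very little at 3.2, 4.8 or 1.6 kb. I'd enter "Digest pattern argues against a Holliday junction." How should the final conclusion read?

It helps to start with why this digest normally identifies a Holliday junction. On a model junction with four unrelated arms, T7 endonuclease I nicks two opposing strands and releases two duplexes, each containing two arms. Reading the sizes depends on those nicked products surviving without being cut again.

A junction between two of your plasmids would have two 2.4 kb arms and two 0.8 kb arms after restriction. One round of resolution would give 3.2 kb products, or 4.8 and 1.6 kb products. Your reasoning is right that far, and fragments of 2.4 and 0.8 kb mean that single arms have been released.

Now consider whether your first products would survive. A replicated telomere is an inverted repeat, so each product would carry a nick within a palindrome. The strands there can fold into hairpins, creating a new branched target for the nuclease. The enzyme can also cut opposite an ordinary nick. Either route breaks the duplex at the telomere site, turning all three expected sizes into 2.4 and 0.8 kb pieces. Ten minutes at 30 °C sounds gentle, but three units can be a large excess over the little DNA recovered from a band, so you cannot assume cutting stopped after one round.

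Other sources of these sizes deserve a look. Ordinary TelA resolution gives them too, but those fragments would have run well ahead of your purified band. Deproteinization makes a protein bridge unlikely, and a simple cruciform should retract once restriction releases the supercoiling. Another branched structure remains possible, however, and native agarose would not distinguish its released arms from those of a junction cut twice.

Write: “The slow species is cleaved by T7 endonuclease I at or near the telomere site, consistent with a branched structure. The pattern neither establishes nor excludes a Holliday junction, because secondary cleavage within the palindrome could yield the same 2.4 and 0.8 kb fragments.” I am confident that “argues against” overstates the evidence, although secondary cleavage remains an unproven risk.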